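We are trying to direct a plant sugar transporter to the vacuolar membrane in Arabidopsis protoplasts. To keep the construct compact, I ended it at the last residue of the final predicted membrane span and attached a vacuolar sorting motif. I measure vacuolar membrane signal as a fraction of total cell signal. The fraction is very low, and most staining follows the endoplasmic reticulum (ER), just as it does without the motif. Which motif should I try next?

First check the native protein for lysines or arginines immediately after your cut. These residues help hold a helix's cytoplasmic end in place. Without them, even a good motif may fail to get the transporter out of the ER, so swapping motifs could simply repeat the failure.

If you removed such a residue, compare four constructs: the bare truncation, motif only, first native basic residue only, and residue plus motif. Improvement confined to the last suggests that export needs both. Add a version with a neutral residue in that position to separate charge from spacing, and save larger tail segments for separate constructs.

Use a small tag at the opposite terminus, since a fluorescent protein at the cut may conceal retention. Subtract background, calculate your fraction, and average per protoplast preparation. Include full-length, untargeted and ER-resident references, because leaving the ER does not establish vacuolar targeting.

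The supporting evidence is partial rescue of one animal receptor, so treat this as a cheap check in plants. Until it is done, leave your motif's sufficiency undecided.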